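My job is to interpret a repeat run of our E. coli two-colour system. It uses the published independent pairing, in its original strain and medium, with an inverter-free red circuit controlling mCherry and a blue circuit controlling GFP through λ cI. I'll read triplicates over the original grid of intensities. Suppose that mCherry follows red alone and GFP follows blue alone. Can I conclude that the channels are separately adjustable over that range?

There's an inverting stage here, so some of my dimmest cultures will hold the most repressor, and an unseen protein can affect a neighbour with no designed connection. A cI inverter in the red circuit can do that to a blue-regulated reporter, lowering it when the inverter's output is off, against the burden prediction. The reason isn't known.

But that depends on the pairing. Mine has cI on the blue side and no inverter on the red, an arrangement already known to work independently, and I'm keeping its original conditions. There's no second inverter to share the cI pool, either.

So I can take the result at face value. I'll subtract backgrounds, divide by OD, and plot each reporter against both lights. If each responds only to its own colour, I'll report separate control over that range, with no further strains to build.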